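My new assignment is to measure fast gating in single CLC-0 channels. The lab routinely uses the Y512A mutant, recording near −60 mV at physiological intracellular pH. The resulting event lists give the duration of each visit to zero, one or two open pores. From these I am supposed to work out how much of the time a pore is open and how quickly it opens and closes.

I cannot trust this mutation to hold the slow gate open. It still closes often, sometimes briefly enough to hide among fast closures, so using every event would understate open probability and opening rate. First I should fit the initial exponential decay of the cumulative zero-current dwell distribution. Any zero-current event outlasting five time constants, typically about 50 ms, must leave both my time totals and my transition counts. That threshold needs refitting whenever recording conditions change. If I can choose the construct, I will ask for C212S, which inactivates far less.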